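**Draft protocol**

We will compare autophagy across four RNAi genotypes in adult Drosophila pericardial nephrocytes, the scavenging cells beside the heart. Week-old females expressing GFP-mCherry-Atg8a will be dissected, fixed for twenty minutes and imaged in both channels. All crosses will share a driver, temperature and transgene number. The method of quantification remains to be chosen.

**Comments**

This design estimates a flow from a standing stock, which can shrink when withdrawal speeds up. In drug-treated cells, for example, the metabolite responsible for an effect can decline, possibly through export, so a search for increases misses it.

Here, digestion withdraws the reporter. In larval garland nephrocytes it is probably so rapid that large puncta can be absent, mCherry is unreliable, and lower whole-cell GFP signals more autophagy. Your cells are similar scavengers, so I suspect that scoring brightness as activity could reverse your ranking. Even the garland findings vary between labs, so establish the direction first.

1. Add Tor RNAi to induce autophagy, Atg5 RNAi to block it, and a neutral control.
2. Choose settings that keep every group above background and below saturation.
3. Measure background-subtracted, whole-cell GFP in five to ten flies per genotype, relative to the control mean.
4. If Tor knockdown lowers GFP and Atg5 knockdown raises it, score decreases as more autophagy. Otherwise, use electron microscopy.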